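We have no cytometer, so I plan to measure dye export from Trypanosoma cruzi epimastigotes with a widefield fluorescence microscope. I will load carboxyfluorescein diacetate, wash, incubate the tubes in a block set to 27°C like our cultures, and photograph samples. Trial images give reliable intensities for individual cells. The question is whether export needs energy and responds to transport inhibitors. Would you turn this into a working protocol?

The most important change is to add a second block at 37°C. Use that arm to detect transport and the 27°C arm to describe it at insect temperature. At 27°C, controls probably clear dye so slowly that inhibited cells hardly stand out, whichever instrument measures them. Warming can reveal several times more dye-retaining cells. That expectation rests on limited cytometry evidence, so let your paired arms confirm it for your strain and microscope.

Prepare treatments in RPMI, titrating around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, with vehicle controls. Much lower doses can miss inhibition. MK-571 is the most effective and ABCC-selective choice. For energy depletion, give separate cells 60 minutes in glucose-free PBS with 40 mM azide or 1 mM iodoacetic acid. These cells and their controls stay in PBS throughout. Also include a pair with and without glucose, which should speed export.

In each block, incubate one million cells per tube for 30 minutes with 5 µM carboxyfluorescein diacetate and inhibitor or vehicle. Chill a portion as your loading reference. Pellet the rest at 1,000 × g for 10 minutes, add prewarmed, dye-free medium containing the same inhibitor, and return them to their block for 30 minutes. Pellet again and keep them on ice in cold PBS.

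Image each slide promptly with fixed exposure settings, focusing in transmitted light to limit bleaching. Subtract background. For each temperature, find the percentage of cells brighter than the matched control's 95th percentile, then subtract the control's own percentage. Divide treated by control medians for the inhibition index, and post-loading by post-efflux medians for the efflux index.

Finally, verify viability under every treatment at 37°C and inspect the loading references for unequal uptake. A positive result indicates ABCC-like activity without naming a transporter.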